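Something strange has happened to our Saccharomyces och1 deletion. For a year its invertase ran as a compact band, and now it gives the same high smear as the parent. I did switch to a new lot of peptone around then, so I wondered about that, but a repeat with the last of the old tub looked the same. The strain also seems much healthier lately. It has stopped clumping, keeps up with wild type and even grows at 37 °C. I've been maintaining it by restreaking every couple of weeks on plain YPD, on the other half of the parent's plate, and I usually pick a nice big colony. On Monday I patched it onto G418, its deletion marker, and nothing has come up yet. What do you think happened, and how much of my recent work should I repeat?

You have most likely replaced the mutant with its parent. A few wild-type cells crossing the shared plate would outgrow och1 cells easily, and picking big colonies selects for them. A suppressor could improve growth, but would not explain both the restored outer chains and the loss of G418 resistance.

Confirm it by colony PCR for the intact OCH1 gene and a kanMX junction, with the parent and your earliest mutant stock as controls. An intact gene with no junction settles it, while both products suggest a mixture. Include a known resistant strain if you repeat the G418 plate.

Recover the mutant from the freezer at 25 to 28 °C on YPD with 200 µg/mL G418, adding 1 M sorbitol if it struggles. Pick small, typical colonies and check the PCR, temperature sensitivity and invertase band. Without a frozen stock, try heavy streaks from your oldest plates onto G418, or request or remake the deletion. Freeze several verified vials in 15% glycerol, give the strain its own plates and return to the freezer monthly, since passaging also selects suppressors.

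Treat everything since the last compact invertase band as suspect, along with the preceding passage or two, when cultures may have been mixed. Notes on clumping and growth, or PCR on saved pellets, can narrow the date. Repeat the mutant experiments in that window, starting with anything headed for publication or showing no difference from wild type, and genotype any strains you derived or gave away. Earlier work with a clear mutant phenotype should stand.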